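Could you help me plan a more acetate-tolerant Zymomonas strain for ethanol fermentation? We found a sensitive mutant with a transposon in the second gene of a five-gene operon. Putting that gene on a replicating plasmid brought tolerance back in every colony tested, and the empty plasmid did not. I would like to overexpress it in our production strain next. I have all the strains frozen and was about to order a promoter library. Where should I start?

Going straight to the library could leave you optimising a gene that contributed little or nothing to the rescue. Your transposon may silence the last three genes, and the plasmid may have restored them by recombining at the locus. This can affect every colony, while the empty plasmid has no homology to do likewise. Nobody knows how widespread it is, and the mechanism remains an inference.

Start by repeating the acetate assay with wild type, mutant, empty-plasmid control and several rescued clones. From those very cultures, run RT-qPCR on the last three genes. Then check the rescued clones for vector-chromosome junctions, and use primers flanking the cloned region to see whether the transposon has been lost.

Should tolerance recover while those transcripts stay at mutant levels, your gene suffices for rescue and is a reasonable overexpression candidate. Should the transcripts return, give the mutant the downstream genes alone, confirm their expression and retest tolerance. Order the library once you know which part of the operon to put behind it.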